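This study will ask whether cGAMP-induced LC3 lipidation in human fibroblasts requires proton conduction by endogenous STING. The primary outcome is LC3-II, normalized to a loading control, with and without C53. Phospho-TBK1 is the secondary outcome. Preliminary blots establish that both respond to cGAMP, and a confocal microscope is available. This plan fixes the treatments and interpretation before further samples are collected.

The conventional comparison, agonist against agonist plus inhibitor given together, confounds channel block with failed transport. Early C53 can arrest STING in pre-Golgi puncta, upstream of the vesicles that host most lipidation. Because arrested STING still activates TBK1, our secondary outcome would not expose the problem. Our primary contrast will therefore use C53 added after Golgi arrival.

**Timing.** We will fix cells 0, 30, 60, 90 and 120 minutes after cGAMP and stain STING, LC3 and GM130. TGN46 is unsuitable because activation displaces it. For each cell, Golgi fraction equals GM130-overlapping STING intensity divided by total STING intensity. We will choose the peak preceding LC3 puncta, expected between 30 and 60 minutes.

**Treatment.** Cells will receive cGAMP in digitonin buffer for 5–10 minutes, followed by medium without C53. We will add C53 at the chosen time and keep it present until lysis, two hours after stimulation. Controls will receive cGAMP only, C53 only, or both simultaneously. We exclude pretreatment because C53 alone produces puncta, and addition at two hours because saturated lipidation is not reversed.

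**Validity checks.** Parallel confocal images must show STING entering and leaving the Golgi under delayed treatment, with adjacent vesicles distinguished from the stacks. Lyso-pHluorin puncta at 60–120 minutes should be nearly abolished, confirming channel block. Evidence for the arrest covers few cell lines and is inconsistent across laboratories, so we will also image the simultaneous arm.

**Interpretation.** Reduced LC3-II with intact transport and phospho-TBK1 will count as support for channel dependence, subject to other possible drug effects. Persistent LC3-II will count against it only if the channel was blocked before lipidation developed. If transport fails, we will report the test as inconclusive.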